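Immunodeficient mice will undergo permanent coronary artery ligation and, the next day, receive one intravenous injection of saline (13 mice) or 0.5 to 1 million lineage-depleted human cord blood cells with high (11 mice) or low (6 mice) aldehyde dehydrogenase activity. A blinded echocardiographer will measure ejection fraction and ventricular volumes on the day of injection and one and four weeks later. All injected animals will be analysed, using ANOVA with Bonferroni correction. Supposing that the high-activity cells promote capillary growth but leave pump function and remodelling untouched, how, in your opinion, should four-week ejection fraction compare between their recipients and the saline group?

I start with what the ligation destroys. Muscle in the ischaemic core dies within hours, whereas the cells arrive a day later and new capillaries take days to weeks. Probably well under one percent of an intravenous dose, at most a few thousand cells, stays in the heart. That could support local signalling, but it cannot replace the roughly million myocytes lost, so extra capillaries with unchanged function is a coherent outcome.

My main concern is infarct size. Ejection fraction might fall from about 60% to anywhere between 20% and 50%, and mice with small infarcts may partly recover. Could that mimic a benefit? With a rough standard deviation of 10 points, groups of 11 and 13 give a standard error of about 4 points for the difference, so Bonferroni significance needs a gap of around 10. If mildly injured mice score 20 points higher, they would have to make up about half of one group and none of the other. That is unlikely unless allocation is biased, and the injection-day scan would reveal it. Pooling could blur a modest real benefit, but under this supposition there is none to hide.

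I would therefore expect four-week ejection fraction to be similarly depressed in the high-activity and saline groups, perhaps roughly 25 to 40% in both, with a chance gap of a few points and no significant difference. Both should show comparable ventricular dilation, even if histology finds more capillaries in the treated hearts.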